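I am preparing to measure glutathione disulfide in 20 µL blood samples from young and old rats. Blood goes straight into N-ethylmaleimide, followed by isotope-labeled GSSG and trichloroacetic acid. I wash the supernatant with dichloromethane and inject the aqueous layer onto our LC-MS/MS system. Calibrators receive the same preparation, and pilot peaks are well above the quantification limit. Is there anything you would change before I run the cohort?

Keep your preparation. Dichloromethane becomes a problem when the washed extract forms a large share of a glutathione reductase cycling reaction. There it can roughly halve the rate, probably because solvent dissolved in the water inhibits the enzyme, and three five-volume octanol extractions are the remedy.

You are detecting GSSG by chromatography and mass spectrometry. There is no reductase to inhibit, so switching to octanol would recover no signal from that cause.

Proceed with the usual plan:

1. Block thiols immediately, and keep the N-ethylmaleimide exposure short and consistent, since prolonged exposure slowly modifies GSSG.
2. Add the same amount of labeled standard to every tube, precipitate, wash with dichloromethane and take the upper aqueous layer.
3. Plot the ratio of GSSG peak area to labeled peak area against calibrator concentration, and read the samples from that curve.
4. Correct for dilution or normalize to hemoglobin.

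Interleave young and old animals in the run order, and include blanks and pooled quality controls. Verify precision and spike recovery in rat blood as you would for any new matrix.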